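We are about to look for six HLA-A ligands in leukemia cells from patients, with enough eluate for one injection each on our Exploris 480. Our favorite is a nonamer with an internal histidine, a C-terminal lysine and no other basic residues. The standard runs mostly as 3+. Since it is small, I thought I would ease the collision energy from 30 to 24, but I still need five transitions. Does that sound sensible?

Start that 3+ ion near NCE 16, and tune it on the standard before using any eluate. Its three charges exceed its count of Arg, Lys and His, which matters more than having a basic C-terminus. The extra proton probably allows cleavage at about half the default energy. Five strong transitions can already be present there, while 24 may destroy the longer fragments. Do not worry about surviving precursor. The 2+ may prefer about ten units more, but that offset is poorly established, so test both.

Infuse the standard and acquire NCE 4 to 42 in two-unit steps, with five scans each in shuffled order. Average them, keeping fragments of at least three residues and dropping precursor-derived peaks. Choose the energy giving the highest absolute intensity for the fifth-ranked fragment, with lower values on both sides. A gain of 1.5-fold or more over NCE 30, with one-sided Welch's p below 0.05, is a clear benefit. Finally, confirm the dominant charge by LC-MS and save reference spectra at your chosen setting.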